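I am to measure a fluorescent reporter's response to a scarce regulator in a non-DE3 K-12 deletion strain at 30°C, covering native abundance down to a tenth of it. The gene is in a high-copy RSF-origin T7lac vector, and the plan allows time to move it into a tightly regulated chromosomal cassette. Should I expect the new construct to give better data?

The plan abandons a construct that only looks inactive. Partial blocks can leave plenty behind when the source is abundant, much as bacteria with a disrupted sugar supply still respond to an antibacterial protein needing that sugar, possibly through leftover receptor. Indeed, high-copy T7lac plasmids can give IPTG-adjustable, above-native expression without T7 polymerase, so a low-micromolar titration and a blot can often replace cloning.

But that saves work only if an excess is acceptable. My whole range lies at or below native. The plasmid's unexpected output would be liable to overshoot every point I need.

So I expect the cassette to serve better, because tight control at single copy suits this range. I will build it as planned, calibrate its inducer against wild-type protein levels, and measure the reporter from native downward.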